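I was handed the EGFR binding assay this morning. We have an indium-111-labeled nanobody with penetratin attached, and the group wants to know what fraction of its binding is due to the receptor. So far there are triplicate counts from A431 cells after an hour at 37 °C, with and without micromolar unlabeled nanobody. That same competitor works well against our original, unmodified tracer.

I am tempted to subtract the blocked wells and say that at least that much is specific. But "at least" assumes the competitor acts only at EGFR. Plain nanobody can also lower a penetratin conjugate's binding to cells that lack the receptor, so my supposed minimum could be too high. Clean blocking of the original tracer cannot settle this, because that tracer has little background to lose.

I need an EGFR knockout, and I need it both blocked and unblocked. I will run it beside the parental cells with identical cell amounts, concentrations, timing and temperature, and put the unmodified tracer through the same layout. A cold acid wash will separate surface and internalized counts.

After converting to percent of added activity, I will take the parental drop, subtract the knockout drop, and divide by total parental binding, carrying all four errors through.

The evidence for this effect is slim and the correction is unvalidated, so I will check whether both lines fall to the same blocked level. If the knockout shows no drop, ordinary subtraction will do. Until then, my slides will say only "blockable."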